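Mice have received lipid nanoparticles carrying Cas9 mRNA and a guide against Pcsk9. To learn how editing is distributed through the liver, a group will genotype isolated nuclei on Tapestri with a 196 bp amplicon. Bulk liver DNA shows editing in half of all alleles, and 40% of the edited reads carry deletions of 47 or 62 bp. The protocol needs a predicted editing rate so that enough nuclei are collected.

Picture 100 alleles entering the instrument. Fifty are unedited, thirty have small indels, and twenty have long deletions. In general these shares are 1 − E, E(1 − L), and EL, where E is bulk editing and L is the proportion of edits deleting more than about 40 bp.

Bulk sequencing pools its reads, whereas each nucleus must supply enough reads to support its own alleles. The last twenty give products of just 149 or 134 bp. Below roughly 170 bp, recovery may be too weak for a call, so retaining both primer sites is no guarantee of being counted.

Now let those twenty disappear. If they are labeled wild type, thirty of 100 appear edited, which is E(1 − L) = 30%. If they are discarded, thirty of eighty do, which is E(1 − L)/(1 − EL) = 37.5%.

Collect nuclei for the lower value, the small-indel frequency. That takes about 1.7 times as many as 50% would suggest for the same number of edited alleles.

This is a lightly supported planning assumption. Test it by splitting one nuclear preparation between both assays and comparing deletion sizes.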